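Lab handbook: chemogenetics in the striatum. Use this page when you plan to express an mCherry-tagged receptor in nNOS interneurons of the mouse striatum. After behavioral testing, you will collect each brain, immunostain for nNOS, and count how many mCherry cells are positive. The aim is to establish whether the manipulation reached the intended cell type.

Overlap counts reflect both targeting and antibody detection. In mouse hippocampal long-range inhibitory neurons, two days in 4% PFA roughly halves nNOS-positive somata relative to brief 1% fixation. The striatal gain is unproven, but start as follows.

1. Drop-fix in 1% PFA for under 24 hours, because heavier fixation can mimic mistargeting.
2. Inspect dendrites, because somatic counts can miss stained cells.
3. Include no-primary sections, because extra signal could be background.

If heavily fixed brains give poor overlap, repeat with lightly fixed ones before blaming the virus.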